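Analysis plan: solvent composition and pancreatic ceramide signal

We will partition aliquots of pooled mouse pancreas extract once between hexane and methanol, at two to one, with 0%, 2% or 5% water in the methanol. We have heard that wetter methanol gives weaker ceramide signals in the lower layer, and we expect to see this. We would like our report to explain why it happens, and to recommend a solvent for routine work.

A hasty report would claim that water drives dissolved hexane out of the methanol and thereby makes it a poorer solvent for ceramides. That is one possibility, but water may instead act directly by raising the methanol's polarity. Our design cannot separate these, so we will attribute the fall to added water and leave the mechanism open.

We will express signals relative to anhydrous methanol, without calling them recoveries. We expect ceramides to fall by about a quarter at 2% and more than half at 5%, with major phospholipids and hexosylceramides remaining mostly in the methanol.

Deuterated ceramide will be added before extraction, and ceramide, standard and triglyceride measured in both layers. A corresponding rise in hexane will identify partition loss. Its absence will prompt checks for handling loss or ion suppression. Standard correction will require a constant ceramide-to-standard ratio.

Either mechanism leads to the same advice. We will start routine work at 2% water, which curbs fat carryover, and use the least that clears enough fat.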